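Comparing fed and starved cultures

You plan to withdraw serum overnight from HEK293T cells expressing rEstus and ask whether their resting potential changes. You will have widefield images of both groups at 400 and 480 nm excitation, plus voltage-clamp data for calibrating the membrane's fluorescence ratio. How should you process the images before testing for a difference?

Watch for: Whole-cell averages include internal spots that glow at 400 nm but hardly show at 480 nm. These depress F480/F400, giving falsely depolarized values against a membrane calibration. If their contribution differs between groups, it could mimic or hide a serum effect.

Action: View both wavelengths and select only well-labeled, spot-free stretches of each cell's perimeter. Measure that one selection in both images, subtract each image's background, and divide F480 by F400. Apply this procedure to clamped, fed and starved cells alike, and run your test on the resulting voltages.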